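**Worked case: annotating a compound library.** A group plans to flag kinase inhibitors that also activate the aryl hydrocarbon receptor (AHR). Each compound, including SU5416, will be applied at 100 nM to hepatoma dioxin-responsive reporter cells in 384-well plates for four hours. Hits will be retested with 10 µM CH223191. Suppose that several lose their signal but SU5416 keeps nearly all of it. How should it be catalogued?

One blocker is being asked to sort many different molecules. Wherever inhibition varies with the activating ligand, such a filter selects the sensitive agonists and discards the rest along with the artefacts. Its success against some hits cannot vouch for the others.

Here the filter would put SU5416 among the false positives, and later users might credit its AHR effects to kinase inhibition. Yet SU5416 is a true agonist, dependent on AHR and its partner ARNT, that can largely withstand a hundredfold excess of CH223191 in this assay. The reason is unknown, and laboratories disagree about the resistance, so it needs local confirmation.

Enter the screening result as "not blocked, receptor dependence to be tested". For SU5416 and every other resistant hit, run a dose series reaching below the EC50, with and without 10 µM antagonist. Include 1 nM TCDD to verify blockade. Then compare AHR-deficient and wild-type cells, confirm with competitive binding, and assign the final label from those results.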